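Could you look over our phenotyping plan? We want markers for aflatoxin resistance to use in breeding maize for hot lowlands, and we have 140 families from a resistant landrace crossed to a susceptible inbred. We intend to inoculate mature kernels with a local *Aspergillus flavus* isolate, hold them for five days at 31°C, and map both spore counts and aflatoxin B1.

Add a matching set at 35°C. Kernels that resist at 31°C can become as contaminated as a susceptible landrace at 35°C, so your markers might tag resistance that fails in heat. The evidence covers a single accession and isolate, which leaves your cross to be tested.

At each temperature, run three flasks of intact living kernels per family and parent, using the susceptible parent as your check. Map toxin separately at each temperature, since sporulation can remain low while toxin soars. Breed from families whose toxin stays low at 35°C while the check's stays high.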